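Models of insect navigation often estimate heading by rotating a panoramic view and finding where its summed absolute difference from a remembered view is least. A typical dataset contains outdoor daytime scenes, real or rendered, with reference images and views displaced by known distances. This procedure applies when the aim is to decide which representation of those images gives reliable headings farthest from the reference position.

Judge every representation against pixels whose sky has been set to zero.

1. Locate the sky in greyscale views with a renderer mask or histogram threshold. Examine the selection, because bright terrain can be mislabelled.
2. Zero only that region in remembered and displaced views, and check that contrast with the terrain decreases. Edge and wavelet-detail filters already remove uniform sky, so a raw baseline inflates their merit, sometimes enough to reverse the ranking.
3. Compare all versions, including raw, at 0.5, 1, 2 and 4°/px. Adjusted pixels can match edges and surpass wavelets at 1°/px. Wavelet gains depend on fine, distant detail that coarse sampling loses.
4. Record the sideways distance at which 10% of positions give errors above 22.5°. Try other limits to ensure that the order is stable.
5. Rerun with an obstruction and with pitch and roll of 5° and 10°, because encodings have different weaknesses.
6. Claim superiority over pixels only when the adjusted baseline is beaten. Support beyond simple simulated habitats is thin, so measure again for other vegetation, dark skies or route following.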